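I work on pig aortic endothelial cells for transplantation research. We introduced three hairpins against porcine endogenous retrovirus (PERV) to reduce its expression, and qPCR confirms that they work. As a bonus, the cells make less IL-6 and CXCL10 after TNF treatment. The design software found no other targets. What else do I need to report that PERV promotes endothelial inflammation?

You need to know how many retroviral families went down. Your current assay supports lower PERV expression, but the inflammation claim goes further. Retroviral double-stranded RNA can activate interferon and NF-κB, and these can switch on other retroviral promoters. Removing one source might thus suppress unrelated families, which design software cannot foresee. This mechanism is unconfirmed, and the effect needs checking in pig cells.

Use your expression data to choose roughly five other active or TNF-inducible families, including ones far from PERV. Cluster their aligned copies and place primers in conserved regions, making sure they cannot amplify PERV. Run them beside PERV for each hairpin separately, in resting and TNF-treated cells, with controls lacking reverse transcriptase. Express each as 2^(−ΔΔCt) against reference genes and the non-targeting hairpin.

Should other families drop, report that targeting PERV reduced several families and dampened inflammation, leaving PERV's own share open. Should their confidence intervals exclude a meaningful drop, report specificity within that panel. Three concordant hairpins cannot replace this measurement, because all three would set off the same feedback.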